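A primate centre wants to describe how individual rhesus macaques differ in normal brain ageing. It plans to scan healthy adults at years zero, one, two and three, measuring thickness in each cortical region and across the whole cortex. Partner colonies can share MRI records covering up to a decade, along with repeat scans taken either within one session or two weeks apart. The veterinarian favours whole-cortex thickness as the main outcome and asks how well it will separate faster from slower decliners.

**Question 1. Does averaging over the whole cortex make this the most reliable measure of change?**

It need not. Separating animals depends on how much their true slopes vary relative to measurement error. Averaging dilutes whatever is local, including real thinning, and preserves whatever is widespread, including some scanner error. In healthy adult humans, both variances fall by roughly similar proportions, leaving mean thickness near or somewhat above the median region. That position is not established for macaques or their processing pipelines, so the centre must estimate both variances itself.

**Question 2. How should the centre calculate and check reliability?**

First, it should process all images with one longitudinal pipeline suited to macaques. Next, it should select comparable animals with at least four scans across more than four years, remove nonlinear age trends and the effects of sex and scanner, and fit individual slopes in percent per year. Their variance is S, which residual noise will inflate somewhat and the loss of frail animals may reduce.

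Error variance, E, is half the variance of the percentage differences in the two-week pairs. The same-session pairs can share positioning and physiological state, so they may understate it.

For each measure, reliability is S/(S + E/T), where T is the sum of squared distances of the scan times from their mean. The centre should then swap the colonies supplying S and E, since a winner in one dataset may be unremarkable in another. Finally, for animals with three or more scans, it should compare squared slope standard errors with E/T for their own schedules.

**Question 3. What would help most if reliability proves low?**

Longer observation would help most. The planned visits give T = 5, whereas visits at years zero, two, four and six give T = 20. A hypothetical measure with S/E = 0.1 would rise from a reliability of one third to two thirds without any additional anaesthesia. This assumes steady change and independent errors across visits, so the residuals in the long records should be inspected too.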